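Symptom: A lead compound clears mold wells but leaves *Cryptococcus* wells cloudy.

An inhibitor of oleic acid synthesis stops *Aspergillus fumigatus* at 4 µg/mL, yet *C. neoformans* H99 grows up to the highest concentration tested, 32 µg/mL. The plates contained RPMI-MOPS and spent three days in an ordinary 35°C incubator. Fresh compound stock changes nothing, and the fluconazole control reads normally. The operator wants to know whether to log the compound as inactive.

Possible cause: Room air lacks the CO2 that can sensitize this yeast to membrane-directed drugs in tissue. Repeating the same assay will not reveal this.

Remedy: Split one inoculum between matching plates and hold them for 72 hours, one under air and one under 5% CO2. Set both incubators to 35°C, since CO2 units often run warmer. Require good drug-free growth in each. A reproducible MIC drop of fourfold or more in CO2 means that air understated the activity. Precedents are few, so a drop is not guaranteed. Log "inactive" only if both conditions fail.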